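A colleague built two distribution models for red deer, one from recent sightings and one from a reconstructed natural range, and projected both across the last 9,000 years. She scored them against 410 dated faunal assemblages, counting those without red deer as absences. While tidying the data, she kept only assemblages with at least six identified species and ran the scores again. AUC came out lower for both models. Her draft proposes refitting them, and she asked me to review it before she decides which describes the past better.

The lower AUC does not by itself justify refitting. Removing short species lists may remove false absences, but it also changes which places are tested. Rich assemblages, including those without deer, can lie mainly where the models predict suitable habitat. The filter then discards easy true negatives along with missed presences, so specificity, AUC and the true skill statistic (TSS) can decline while sensitivity and precision climb. This expectation rests on narrow evidence, and specificity could improve if richness is unrelated to suitability. I recommend the following reanalysis.

1. Set each model's threshold from modern data and leave it fixed. Place each record in every time slice that its dates overlap.
2. Confirm that the reconstructed range was not drawn from these same fossils.
3. Calculate the proportions of poor and rich assemblages predicted suitable, treating presences and absences separately. A larger proportion at rich absences means filtering will cost specificity. A larger proportion at rich presences means it will add sensitivity.
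4. Score the full set, then lift the minimum by one species at a time to about five or ten. Stop if presences or absences run short, and report counts and prevalence throughout.
5. At each minimum, tally true positives (a), false positives (b), false negatives (c) and true negatives (d). Compute sensitivity as a/(a+c), specificity as d/(b+d), and TSS as their sum minus one. Precision is a/(a+b), Sørensen is 2a/(2a+b+c), and F2 is 5a/(5a+b+4c).
6. Rank the models within each minimum. Gains between minimums can mislead, since higher prevalence alone lifts precision, Sørensen and F2.
7. Give most weight to sensitivity, F2 and Sørensen, as even long lists can miss deer. Check for overprediction using modern fit, fossil TSS and AUC, and a baseline that predicts deer everywhere.

The draft's main conclusion should be whether the same model stays ahead as the minimum rises.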